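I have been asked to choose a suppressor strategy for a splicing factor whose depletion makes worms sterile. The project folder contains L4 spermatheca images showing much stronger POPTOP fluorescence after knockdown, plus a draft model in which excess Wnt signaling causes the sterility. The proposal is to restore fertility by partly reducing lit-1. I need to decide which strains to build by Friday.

These images come from an array of synthetic TCF sites that needs POP-1 to fire and, in L4 gonadal tissue, can brighten as nuclear POP-1 builds up. Loss of the activator LIT-1 itself gives two to three times normal fluorescence. Our knockdown might therefore already have weak signaling, and the proposed rescue could worsen it.

Before building strains, I need evidence of direction. Findings vary between labs, so I will first shift temperature-sensitive lit-1 animals for their final day and compare their reporter signal with equally shifted controls.

Then I will examine GFP::POP-1 and LIT-1::GFP in depleted spermathecae. I will also give mothers diluted RNAi and count their offspring's seam cells against the usual 16 per side.

Extra nuclear POP-1, reduced LIT-1 and missing seam cells would suggest poor export, making partial pop-1 reduction the more sensible rescue to try. Less nuclear POP-1 with extra seam cells would support the original proposal. The seam speaks only indirectly for the gonad, so if the assays disagree, I will leave the model open and postpone the crosses.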